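Does a method that finds more actually see better?

Drug hunters soak protein crystals in small chemicals, then flag places where one crystal differs from the rest. An enzyme missing its helper molecule may have loose loops that vary anyway. Even superb crystals can then give mostly false hits, a problem revealed by examining crystals given only solvent.

Whenever being different qualifies as a discovery, we need to know how often ordinary things look different.

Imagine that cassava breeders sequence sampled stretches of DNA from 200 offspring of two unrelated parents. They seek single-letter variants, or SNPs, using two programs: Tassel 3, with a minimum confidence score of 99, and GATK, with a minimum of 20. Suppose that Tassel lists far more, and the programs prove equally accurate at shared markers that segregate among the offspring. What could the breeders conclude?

Once again, a departure from the crowd counts as a find, and a large crowd offers countless opportunities for accidental departures. Positions identical throughout the family resemble crystals with nothing bound. A plant misread as carrying two different letters supplies the false hit. Calling Tassel more sensitive could therefore credit it for its mistakes. Happily, no separate blank is needed, because inheritance makes very rare variants within one family implausible.

Evidence from older software is sparse, but Tassel 3 at these settings can invent about thirty times more SNPs, at invariant positions that the accuracy check never visits. The breeders should sort every reported site by its share of heterozygous, or two-letter, plants: below 20%, 20–80%, or above 80%. The middle group divides according to whether the rarer letter exceeds 37% of copies. They should then count violations of Mendel's rules in each group, including every rarer-letter call in the lowest, and compare the programs at thresholds giving equally many calls in the middle groups.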